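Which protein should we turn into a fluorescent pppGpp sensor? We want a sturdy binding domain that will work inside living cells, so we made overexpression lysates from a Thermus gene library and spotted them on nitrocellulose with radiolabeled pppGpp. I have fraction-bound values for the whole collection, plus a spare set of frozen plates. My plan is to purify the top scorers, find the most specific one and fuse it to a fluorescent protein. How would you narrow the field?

**Accepted answer:** Screen the whole spare set with 100 µM unlabeled GTP before narrowing anything. Your sensor needs a domain that ignores GTP, yet your top scorers may largely be GTP-binding proteins that also accept pppGpp. Their signal can leave the domain you want below the threshold, where specificity tests on the winners will never reach it. GTP should occupy the shared sites and let selective proteins stand out.

Combine 10 µL of lysate with 10 µL of roughly 0.2 nM probe in your original buffer, including the GTP. Wait 10 minutes at room temperature and spot 2 µL. Treating each condition separately and omitting controls, subtract the plate mean from each fraction bound and divide by the standard deviation. Retain scores above 2.5 from either pass, but favor those that survive or appear with GTP for your sensor.

The evidence for recovering new binders is thin, and a tighter spread alone can lift a score, so examine raw fractions and run purified-protein titrations. Before building fusions, challenge the finalists with millimolar GTP, since that is what they will face in cells.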